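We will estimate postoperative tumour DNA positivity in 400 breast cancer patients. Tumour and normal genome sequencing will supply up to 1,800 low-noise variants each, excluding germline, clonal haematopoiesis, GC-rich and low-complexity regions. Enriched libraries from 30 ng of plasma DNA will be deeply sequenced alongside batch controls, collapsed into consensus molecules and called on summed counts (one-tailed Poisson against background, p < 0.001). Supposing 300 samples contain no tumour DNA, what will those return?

The assay pools weak evidence across many sites. Thirty nanograms holds roughly 9,000 haploid genomes, so 1,800 variants offer at most about 16 million informative molecules, and realistically a few million after library losses. Consensus calling removes most PCR and sequencing errors, but some survive. At an illustrative residual rate of one per million, a tumour-free sample would still show a few mutant molecules.

Could summing over so many sites turn that noise into frequent positives? It would have to exceed the modelled background, since the expected count grows with the number of molecules examined, and each sample gets one test. The main sources of such an excess, namely germline variants, blood cell clones and error-prone sequence, have been excluded, and the batch controls will reveal a noisy or contaminated run.

The 300 tumour-free samples should therefore all, or very nearly all, return "not detected". At the nominal threshold we expect 0.3 false positives, which means about a 74% chance of none, 22% of one and 4% of two or more. Because counts are whole numbers, the test will tend to be slightly more conservative than this.

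We will report positivity as the proportion of all 400 patients passing the threshold, with a binomial confidence interval and each sample's detection limit. If the other 100 are all detected, the estimate will be about 25% (roughly 21–29%), with false positives adding less than 0.1 percentage point on average.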